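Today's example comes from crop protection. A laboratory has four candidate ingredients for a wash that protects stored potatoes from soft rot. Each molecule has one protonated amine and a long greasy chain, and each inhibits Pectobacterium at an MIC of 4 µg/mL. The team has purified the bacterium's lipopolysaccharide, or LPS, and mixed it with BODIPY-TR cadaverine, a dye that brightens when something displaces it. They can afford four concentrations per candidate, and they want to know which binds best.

Many of you would reason that one charge binds feebly, and would dose high to find a plateau. But molecules like these can give a sizeable response at a quarter of their MIC, so you could skip the informative region. Worse, from around twice the MIC, the signal can go down. A good binder on its way down may then look worse than a poor binder on its way up.

Why would it fall? The likely explanation, which has not been directly tested, is that the compound and LPS form mixed micelles, where released dye accumulates and quenches itself. The fall can begin below the pure compound's critical micelle concentration, in perfectly clear wells. A control with just compound and dye can look normal, because it lacks the LPS.

So here is what you do. First, plan on an eighth, a quarter, a half and one times the MIC. For our potato wash, that means 0.5, 1, 2 and 4 µg/mL.

Second, take one or two candidates up to 12 or 16 µg/mL with LPS present, and find the peak. Our starting window has only narrow support, from E. coli LPS, so check it here. Don't assume it for polycationic peptides or compounds with high MICs, either. Then keep the same LPS, dye, buffer and incubation time for the main plate.

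Third, calculate 100 × (F − F0)/(Fref − F0). F is your sample, F0 is LPS with dye, and Fref is that mixture with excess colistin, say 60 µg/mL.

Fourth, check that every curve keeps climbing. Where one falls by more than replicate error, report those points as suspected quenching and omit them from the fit. The summit is not saturation. Nor does a tidy colistin curve validate your range, since colistin doesn't show this downturn.

Finally, rank on the climbing portions at matched molar concentrations. If the peak comes early, move the series down. If the response is still small and growing, continue in twofold steps.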